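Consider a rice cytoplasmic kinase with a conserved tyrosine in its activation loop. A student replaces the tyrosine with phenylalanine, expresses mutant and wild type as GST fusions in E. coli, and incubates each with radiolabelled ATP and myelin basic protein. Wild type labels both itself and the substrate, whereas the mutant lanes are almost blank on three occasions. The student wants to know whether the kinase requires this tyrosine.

The blank lanes establish that this GST fusion has little activity. Extending that to the residue assumes that the tag affects mutant and wild type equally. Yet a conservative mutant can fail with GST and work with MBP while wild type works with either. GST dimerizes and may exaggerate a defect, or MBP may stabilize the mutant and conceal one. Repeating the assay or switching to ATPγS cannot expose this, because the construct stays the same.

1. Purify wild type, mutant and a kinase-dead control in parallel as both GST and MBP fusions, making independent preparations of each. This step matters most and should precede further mutagenesis.
2. Cleave part of each preparation and remove the tag. This is a precaution, since folding and phosphorylation acquired during expression may persist.
3. Measure autophosphorylation and substrate phosphorylation side by side, with equal molar amounts of kinase and within the linear range.
4. For each format, calculate relative activity as (mutant rate − dead rate)/(wild-type rate − dead rate). Compare differences among formats with variation among preparations.
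5. Call the tyrosine required in vitro if the value is consistently near zero, or the substitution tolerated if activity is consistently retained. Otherwise, report a construct-dependent effect and examine aggregation, stability and activation-loop phosphorylation.
6. Express the mutant from its native promoter in null rice plants, beside a wild-type rescue, and confirm comparable protein levels. Activity in a tube does not guarantee rescue, and failure to rescue may reflect regulation as well as catalysis.

Aspartate or glutamate substitutions offer no shortcut, because they can abolish activity even where phenylalanine is tolerated. A claim that the tyrosine is phosphorylated needs direct detection.

Evidence on tag-dependent verdicts is sparse, and it establishes neither their frequency nor which tag is more faithful. Until the comparison is made, the student should report a provisional loss of activity in the GST fusion.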